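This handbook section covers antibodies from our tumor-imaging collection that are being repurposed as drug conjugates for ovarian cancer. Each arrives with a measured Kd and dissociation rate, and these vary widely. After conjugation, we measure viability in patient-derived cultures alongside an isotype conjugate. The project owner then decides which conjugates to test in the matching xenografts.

1. Advance good-quality conjugates that internalize and bind specifically, titrating well above Kd so that weaker binding registers.
2. Never require better killing than isotype. Background killing can mask a moderate, fast-dissociating binder that would win in vivo.
3. Reduce equimolar xenograft doses threefold stepwise, with matched loading and an isotype arm, because high doses conceal differences.
4. Track tumors for six to seven weeks and circulating antibody for at least three, because regrowth and clearance differences appear late.
5. Select on lasting low-dose control and tolerability, because the evidence is too thin to specify an ideal affinity.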